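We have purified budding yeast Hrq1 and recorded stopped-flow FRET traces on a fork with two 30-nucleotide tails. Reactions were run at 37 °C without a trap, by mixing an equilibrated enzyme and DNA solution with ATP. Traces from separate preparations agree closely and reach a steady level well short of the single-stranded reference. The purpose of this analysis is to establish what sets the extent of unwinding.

Mixing order will be tested first. Starting with ATP can understate Hrq1 activity about twofold, so the existing traces cannot establish reannealing or poor processivity as the limit.

1. For the primary comparison, enzyme will be incubated either with fork and then mixed with ATP, or with ATP and magnesium and then mixed with fork. Both incubations will last five minutes at 37 °C. Final concentrations will be 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium.

2. We will vary incubation time and ATP, since excess ATP can reduce activity. Prior consumption will be estimated as basal kcat × syringe enzyme concentration × time.

3. Traces will be fitted to F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], omitting an unnecessary second phase. We will compare A1 + A2 and the rates.

4. Size-exclusion fractions will be assayed separately in both orders, and light scattering will show whether ATP disperses oligomers. A gain in monomers would argue against dissociation as the whole explanation.

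5. Both tails will be varied, because a short 3′ tail or missing 5′ tail can lower yield.

6. Single binding events will be measured separately by giving preformed complexes ATP together with excess single-stranded DNA. A collapse in amplitude would indicate reliance on rebinding. ATP-first traces include DNA binding and cannot substitute for this test. Strands added against reannealing may also trap enzyme.

7. An ATPase-dead mutant must show no gain.

Amplitudes will be reported as yields for a stated order, substrate and turnover regime. If the orders agree, we will pursue reannealing, inactivation and ATP depletion. If they differ, we will leave the mechanism open, since reorganization, thermal stabilization and avoidance of unproductive binding are all possible. Reannealing could still limit the higher plateau.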